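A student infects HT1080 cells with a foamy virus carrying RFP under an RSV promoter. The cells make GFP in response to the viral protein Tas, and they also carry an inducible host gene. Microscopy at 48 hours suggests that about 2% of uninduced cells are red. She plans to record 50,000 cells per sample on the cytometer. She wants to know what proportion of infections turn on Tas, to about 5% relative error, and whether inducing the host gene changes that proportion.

Work out the sample size from how a cell acquires each color.

1. A fraction f of cells receive a genome and express RFP. The RSV promoter works without Tas, so this fraction can include silent and defective genomes.

2. A fraction p of those cells also turn green. This requires Tas, whose expression must start from a weak internal promoter. Although half seems a natural guess for permissive cells, start from p = 0.1. This assumption matters most. RFP linked to Tas would give high overlap, but only by leaving inactive infections unmarked.

3. Recording N cells therefore yields n = Nf red cells and k = Nfp double positives, so N = k/(f × p).

4. The estimate of p is k/n, with binomial variance p(1 − p)/n. Dividing its square root by p gives a relative standard error of sqrt((1 − p)/k). About 400 double positives give 5%.

5. Here, N = 400/(0.02 × 0.1) = 200,000 cells. Her planned 50,000 would give only about 100 events and twice the error.

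6. Size the induced sample separately. If induction were to halve f and lower p to 0.01, she would need four million cells.

7. Report both the RFP titer and the green share of red cells. With this marker, inhibition of the internal promoter can lower the share much more than the titer.

The starting value of 0.1 rests on thin evidence and may vary with construct, cell line and timing. She should measure f and p in a low-multiplicity pilot for each condition. To check the indicator, she can express linked RFP and Tas constitutively from an unrelated vector. Most red cells should turn green, although this may supply more Tas than infection does. She should not call red-only cells latent without showing reactivation.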